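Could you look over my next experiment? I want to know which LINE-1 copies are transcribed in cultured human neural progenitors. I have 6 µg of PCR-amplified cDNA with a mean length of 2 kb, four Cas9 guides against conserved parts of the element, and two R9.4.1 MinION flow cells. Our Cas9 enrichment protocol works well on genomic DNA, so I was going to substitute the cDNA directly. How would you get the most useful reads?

I would make two changes, and the essential one is to cap the cDNA's existing ends.

Picomoles of ends are roughly 3 × micrograms ÷ mean kilobases, so 2 µg of your material carries 3 pmol, fifteen times as much as an equal mass of 30 kb DNA. Your protocol removes their phosphates but leaves their 3′ hydroxyls. After dA-tailing, these probably join one adapter strand while the motor-bearing strand stays unligated. You could find over half your available pores occupied by adapter, however carefully you wash.

1. Combine 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Give it two hours at 37 °C and 20 minutes at 75 °C, then purify on beads.
2. Treat with heat-labile phosphatase for 30 minutes at 37 °C, followed by five minutes at 80 °C.
3. Add 10 pmol of Cas9-guide complex and cut for 15 minutes at 37 °C.
4. Remove Cas9, which otherwise covers one side of each cut. Use a thermolabile protease for 10 minutes at 56 °C and inactivate for 15 minutes at 70 °C, adjusting to suit your enzyme. This second change is worth roughly fourfold in yield by itself.
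5. Add dA tails, ligate adapters, and clean up with 0.4× beads and Short Fragment Buffer.

Load just one flow cell initially, since the evidence is limited to abundant human repeats on R9.4.1. You should see hardly any adapter in the first half hour. If it persists, suspect incomplete capping, and if pores sit empty, suspect too little adapted target. Judge output in reads per available pore per minute, and confirm that reads leave all four cut sites in both directions. Because chimeras could mislead your locus assignments, spike in foreign DNA bearing a guide site and count how often it joins your cDNA.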